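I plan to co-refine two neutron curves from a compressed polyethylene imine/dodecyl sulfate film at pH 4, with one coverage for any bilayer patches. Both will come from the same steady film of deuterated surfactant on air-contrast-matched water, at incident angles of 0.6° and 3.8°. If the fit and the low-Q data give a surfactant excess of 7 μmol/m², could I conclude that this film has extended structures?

Best answer: Tying a quantity across datasets is worth a pause, since a wrong constraint displaces error into other estimates. Pollution models that fix gas combustion at zero can overstate garbage burning, probably through shared markers.

The danger needs your curves to represent different structures. That can arise with isotopic substitution, where 40% coverage in two contrasts may become undetectable with deuterated surfactant on D2O. You substitute nothing, however. Changing the angle only samples another Q range of the same film.

Go ahead with one coverage, using each angle's usual normalisation and resolution. A full dodecyl sulfate monolayer holds about 4.2 μmol/m², so an excess of 7 would support extended structures in this film.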